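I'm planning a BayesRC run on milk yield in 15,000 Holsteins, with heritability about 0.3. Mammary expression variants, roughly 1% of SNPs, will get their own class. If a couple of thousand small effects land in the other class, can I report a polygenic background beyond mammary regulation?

Not from that count alone. With simulated cattle traits, BayesRC can fit that many outside effects even when the annotation contains every causal variant.

Simulate several traits on your Holstein genotypes, with causal variants only in the mammary class. Match heritability and sample size, span plausible effect numbers and sizes, and refit with the same settings. If the simulated outside counts fall far below yours, report the excess as possible background. If they resemble yours, drop the claim, and don't claim that the mammary class captures everything either.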